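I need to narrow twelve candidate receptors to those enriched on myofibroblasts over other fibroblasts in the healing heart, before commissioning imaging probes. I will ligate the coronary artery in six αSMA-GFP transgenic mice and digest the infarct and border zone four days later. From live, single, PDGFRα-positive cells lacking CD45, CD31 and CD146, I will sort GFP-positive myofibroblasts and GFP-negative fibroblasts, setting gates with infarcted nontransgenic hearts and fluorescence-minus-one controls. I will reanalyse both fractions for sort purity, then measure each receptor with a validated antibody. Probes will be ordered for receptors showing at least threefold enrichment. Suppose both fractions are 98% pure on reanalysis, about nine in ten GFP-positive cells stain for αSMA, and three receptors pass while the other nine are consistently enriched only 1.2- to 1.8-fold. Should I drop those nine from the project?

A ratio can be low because the receptor is widely shared or because my two fractions contain overlapping cell types. The gating removes most leukocytes, endothelium and mural cells, and the nontransgenic infarcts account for autofluorescence. Digestion could trim some epitopes, but both fractions come from the same digest, so moderate loss should largely cancel. With nine in ten GFP-positive cells staining for αSMA, that side of the comparison is sound.

I know much less about the negative fraction. Its 98% purity means only that cells sorted as lacking GFP still lack GFP. A transgene can be silent in some cells that express the endogenous gene, and four days after infarction, newly activated cells may not have accumulated enough GFP to cross my gate. Such myofibroblasts would be counted as ordinary fibroblasts in every mouse, so consistency offers no protection.

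How much could that distort the ratios? Take a receptor expressed at three units on myofibroblasts and one on other fibroblasts. My positive fraction would average 2.8 units. If 30% of the negative fraction were myofibroblasts, it would average 1.6, and the measured enrichment would be 1.75. A qualifying receptor would then sit among my nine failures.

The three successes limit this worry. If the missed cells resemble the green ones, contamination much above 30% would prevent any receptor from reaching threefold, and the candidates near 1.2 could not be rescued. But that limit weakens if the missed cells are recently activated and have acquired some receptors before others. The three that passed could be late markers, while an early marker would be especially flattened. I expect most of the nine to be true failures, but I cannot yet say that of all, particularly those near 1.8.

One stain is cheap compared with losing a good target. I will advance the three and hold the nine while I stain the GFP-negative fraction for αSMA. If positive cells are rare, I will drop them, and otherwise I will remeasure enrichment against αSMA-negative fibroblasts first.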